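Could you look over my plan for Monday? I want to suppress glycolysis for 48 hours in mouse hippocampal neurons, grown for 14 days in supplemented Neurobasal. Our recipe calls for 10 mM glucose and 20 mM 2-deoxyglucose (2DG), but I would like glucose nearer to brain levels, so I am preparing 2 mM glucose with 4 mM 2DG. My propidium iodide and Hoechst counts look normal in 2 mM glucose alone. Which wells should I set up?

Include the original recipe, because your diluted version is likely to kill more neurons despite containing less inhibitor. Glucose that sustains cells by itself can become inadequate once 2DG competes with it, so your counts do not clear the new mixture. Survival may require a minimum glucose flux, although that explanation is untested.

Set up glucose/2DG at 10/20, 5/10 and 2/4 mM. For each, add wells with that glucose alone, and control wells with mannitol replacing 2DG. At 48 hours, divide propidium iodide-positive nuclei by Hoechst-positive nuclei and compare each mixture with its mannitol control. Repeat with separate dissections, since the evidence is too limited to tell you where your cutoff will lie.

Expect 10/20 to stay near control survival, with losses growing as you go down. Take a mixture with no excess death and follow it to 72 hours. If cells die, try raising glucose. Finally, check that this same mixture lowers NADH/NAD+ after about two hours, so you know that the surviving cells are actually inhibited.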